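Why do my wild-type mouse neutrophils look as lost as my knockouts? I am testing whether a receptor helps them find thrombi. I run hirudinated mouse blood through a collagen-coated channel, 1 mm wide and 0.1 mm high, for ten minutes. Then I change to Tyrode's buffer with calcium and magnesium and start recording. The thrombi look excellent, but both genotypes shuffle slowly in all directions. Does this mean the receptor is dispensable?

You cannot tell yet, because changing to buffer may have removed the cue for both genotypes. Human neutrophils crawl upstream around thrombi while whole blood flows, but slow down and lose that preference after washout, even with calcium and magnesium. Growing thrombi probably shed attractant plumes that fade once fresh platelets stop arriving.

Put the labels in the blood, for example 1 µM DiOC6 and 2 µg/mL Hoechst, and drop the buffer step. Start at a wall shear rate of 100 s⁻¹. Flow equals shear rate times width times height squared, divided by six, so you need 10 µL/min, or 0.3 mL plus dead volume per run. Grow thrombi for ten minutes and record for twenty more without touching the pump. Exclude rolling cells, then check that wild-type crawlers favor upstream steps and lie nearer thrombi than random tracks of matched length and speed.

These conditions come from human blood, so verify them in mice by running a washed channel alongside. Judge the knockout only once wild-type cells show direction.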